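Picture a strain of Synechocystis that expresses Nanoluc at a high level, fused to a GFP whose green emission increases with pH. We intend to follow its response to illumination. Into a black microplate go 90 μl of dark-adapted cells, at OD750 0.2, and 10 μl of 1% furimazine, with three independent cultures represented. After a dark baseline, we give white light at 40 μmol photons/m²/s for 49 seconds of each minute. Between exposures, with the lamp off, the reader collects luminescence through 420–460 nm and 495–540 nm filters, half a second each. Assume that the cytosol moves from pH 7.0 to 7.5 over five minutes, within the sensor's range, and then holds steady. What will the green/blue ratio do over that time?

Because you read just after illumination, afterglow from the cells deserves a thought. Photosystem II does emit delayed light for seconds after the lamp goes off, but that emission comes from chlorophyll, at about 680 nm and beyond, well outside both filters. Prompt pigment fluorescence disappears within nanoseconds. Furimazine can also glow faintly through spontaneous oxidation, which could add to the blue channel. To hide or reverse your response, either background would have to be a substantial fraction of the sensor signal. With highly expressed Nanoluc in a black plate, it should be orders of magnitude smaller. Cells without the sensor, given the same substrate and lighting, would show you that floor.

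The overall signal may also fade as furimazine is consumed or degraded. Both colours come from the same enzymatic reaction, so fading cancels in the ratio, apart from the small delay between the two readings. Even if brightness halved every five minutes, it would change by only about 0.1% in half a second.

The cells' pigments will absorb more blue than green, raising the measured ratio somewhat. However, pigment content and cell density hardly change over five minutes, so this acts as a nearly constant multiplier. It matters when you convert ratios into absolute pH, but it leaves the direction and timing of the response intact.

You should see the green/blue ratio rise from its dark baseline over the five minutes, as the pH goes from 7.0 to 7.5, and then level off at a higher value. The sensor responds quickly compared with your once-a-minute sampling, so it will track the change closely. The size of the rise depends on its calibration curve, and the plateau should hold even if both raw signals slowly decline.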